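A fly strain that dies young in sealed microplates is easily taken for one that ages fast. Yet when plates are changed only weekly, some strains die early from the housing, probably through accidents with condensed water, while others live normally. Identical care can create an apparent difference in ageing.

Fat cells offer a similar trap. Those adapted to 31°C have a higher maximal respiration than controls when both are measured at 31°C. At the customary 37°C, for reasons unknown, the advantage can vanish. In both cases, one standard condition suits the contestants unequally.

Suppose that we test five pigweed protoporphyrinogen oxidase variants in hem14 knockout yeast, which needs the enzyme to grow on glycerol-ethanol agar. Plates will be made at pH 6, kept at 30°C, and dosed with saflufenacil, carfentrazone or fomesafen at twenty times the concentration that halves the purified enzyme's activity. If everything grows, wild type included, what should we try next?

Here too, unlike candidates share one recipe, and any that it suits poorly will be underrated. The herbicides correspond to the fly strains, and the agar to their housing, although the mechanisms differ. We could discard a usable compound, or overlook real resistance because sensitive strains grow just as well.

The next move is to adjust pH and dose for each herbicide separately. Plates can require 200–600 times the concentration that halves enzyme activity. Start saflufenacil at 500 µM and pH 3, where it is mostly uncharged and probably enters cells more readily. Carfentrazone is weaker in that acidity, so start it at 100 µM and pH 6. Test wild type at both pH values in twofold dose steps, and bring back the variants once its growth is nearly abolished. Fomesafen may fail at either pH despite its potency, in which case move it to enzyme or whole-plant assays.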